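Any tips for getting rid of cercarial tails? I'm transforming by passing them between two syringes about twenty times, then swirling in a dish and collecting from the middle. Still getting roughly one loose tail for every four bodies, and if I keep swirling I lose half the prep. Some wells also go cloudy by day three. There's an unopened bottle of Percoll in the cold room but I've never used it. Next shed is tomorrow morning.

Use the Percoll. Bodies pellet through it while tails stay near the top, so one spin should give you a cleaner prep with much less loss than swirling.

Today, make 60% Percoll aseptically from 24 ml Percoll, 4 ml 10x PBS and 12 ml sterile water, and refrigerate it. The salts matter because neat Percoll is very hypotonic. Tomorrow, transform as usual and gently layer about 2 ml of suspension over 10 ml of the cold mix in a 15 ml conical tube. Spin at 500 g for 15 minutes at 4°C in a swinging bucket with the brake low or off. Remove the tail band first, then the remaining liquid from the top down, watching for a loose pellet. Move the bodies to a clean tube with a fresh pipette, since tails cling to the walls, and wash three times in medium at about 300 g for three minutes.

Try it on half the shed and keep every fraction until you've looked at it. If bodies remain suspended, dilute that fraction well, pellet them and rerun on 50%. If too many tails come through, go to 70%. Should the gradient let you down, three or four rounds of settling for about four minutes in a conical tube, removing the supernatant each time, make a reasonable fallback. Rinsing plastics with medium containing BSA reduces losses either way.

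The cloudiness is most likely bacteria or yeast from the snails. At 400x, look for rods, cocci or budding cells, and incubate a medium-only well to check your reagents. Percoll will help, but also rinse the snails before shedding, sieve out faeces, and wash the cercariae twice in sterile water, chilling for 30 minutes first so that they pellet. Work in the hood from the syringe step onwards, with 200 U/ml penicillin and 200 µg/ml streptomycin in washes and cultures. Add 0.25 µg/ml amphotericin B if you see yeast, and discard cloudy wells.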